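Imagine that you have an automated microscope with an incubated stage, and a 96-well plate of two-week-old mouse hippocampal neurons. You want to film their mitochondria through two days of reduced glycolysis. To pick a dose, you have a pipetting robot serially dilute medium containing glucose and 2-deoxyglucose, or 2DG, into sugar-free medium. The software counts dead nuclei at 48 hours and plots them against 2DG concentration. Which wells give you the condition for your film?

A quick reading of that plot would credit every difference to the drug, when the robot has diluted the food as well. At one glucose to two 2DG, expect more death toward the dilute end. You might decide that the plate was loaded backward, or pick the lowest dose anyway. Yet 10 mM glucose with 20 mM 2DG can leave survival at control levels.

Why might that be? For simple competition, flux is v = Vmax × G / (Km + G + Km × D/Ki). G is glucose, D is 2DG, and Km and Ki are their half-saturation constants. Shrink G and D together, and that lone Km stays put, so flux falls. For transporters, Km is millimolar, which is too large to ignore. A small glucose supply also runs out sooner. This explanation for the deaths is plausible, but untested.

So reprogram the robot. First, dispense glucose alone at 10, 5, 2 and 1 mM for the whole exposure. This shows what low glucose does by itself, though passing that test does not guarantee survival with inhibitor. Second, dispense 10/20, 5/10, 2/4 and 1/2 mM mixtures, each beside a well with identical glucose and mannitol standing in for 2DG. Third, have the software divide propidium iodide-positive nuclei by Hoechst-positive nuclei, and compare those neighbors across independent preparations. Fourth, choose a mixture that adds no death and track it for longer than your film will run. If it kills cells, try supplying more glucose. Fifth, show that this very mixture works, perhaps through lower NADH/NAD+ around two hours in.

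Treat these numbers as starting points, because the evidence behind them is modest. Your small wells have their own volume and cell density, so do the titration in the plate you will film, and redo it if the glial content or other fuels change.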